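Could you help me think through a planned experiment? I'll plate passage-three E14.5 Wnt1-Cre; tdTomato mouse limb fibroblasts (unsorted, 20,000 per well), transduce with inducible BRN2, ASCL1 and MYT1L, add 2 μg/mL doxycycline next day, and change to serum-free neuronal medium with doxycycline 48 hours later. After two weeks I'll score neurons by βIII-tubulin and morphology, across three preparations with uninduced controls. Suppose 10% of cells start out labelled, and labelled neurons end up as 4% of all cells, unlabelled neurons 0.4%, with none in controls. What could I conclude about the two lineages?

I start with about 2,000 labelled and 18,000 unlabelled cells. The labelled group produces ten times as many neurons from a ninth as many cells, so its yield per starting cell is roughly 90 times higher.

Could growth explain that? It would take about six and a half extra doublings. With only around three days before serum withdrawal, and converting cells leaving the cycle, I find that implausible. Unequal growth, survival or infection could contribute, but probably not ninetyfold. Still, I can't call 4% divided by 10% a 40% conversion rate, because the denominators come from different times.

I also wonder whether conversion could activate Wnt1-Cre and label neurons afterwards. Two weeks allows time, but it would have to happen in most converting cells, and Wnt1 is not a general feature of neuronal differentiation. Existing crest derivatives, such as Schwann cell precursors and melanoblasts, are a likelier source. Sorting before induction would confirm that.

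I would conclude that about 91% of the induced neurons come from the Wnt1-Cre lineage, presumably neural crest, which is far more productive here than the largely mesodermal remainder. The few unlabelled neurons could reflect rare mesodermal conversion or crest cells that escaped labelling.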